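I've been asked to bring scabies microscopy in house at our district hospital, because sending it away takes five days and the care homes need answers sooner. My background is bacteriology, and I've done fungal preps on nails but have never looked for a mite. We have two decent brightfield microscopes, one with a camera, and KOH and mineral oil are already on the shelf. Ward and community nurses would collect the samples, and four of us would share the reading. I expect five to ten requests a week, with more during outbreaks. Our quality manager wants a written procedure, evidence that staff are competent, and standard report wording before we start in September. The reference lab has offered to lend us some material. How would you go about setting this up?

I'd use direct mineral oil mounts and borrow the reference lab's procedure, images and slides now.

- Train nurses to scrape four to six burrows or fresh papules with an oiled blade, sending coverslipped slides in rigid holders that day.
- Scan the whole coverslip with the 4x and 10x objectives, confirming at 40x. Clear crusts separately in 10% KOH for about 30 minutes.
- Record mites, eggs, pellet piles, cut mite parts (mouthparts, legs, body pieces) and hatched eggshells (often V or boat shaped) separately. Fragments may be the only evidence and resemble debris. Pellets or shell scraps alone need two experienced readers.
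- Give each reader 20 blinded slides, including scanty and fragment-only positives and debris, requiring every positive found and no false positives.
- Send your first 20 to 30 specimens for reference confirmation, photograph positives and reassess readers annually.
- Report "Sarcoptes scabiei mites/eggs/mite fragments/eggshell fragments/faecal pellets seen" or "No mites, eggs, fragments or faecal pellets seen. This does not exclude infestation."

Include gloves, gowns and phoning positives in the procedure. Prioritise nurse training, since poor sampling causes most misses.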